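The blot band for total AKT, a signalling enzyme, can fade after a day with certain inhibitors. The reason is unknown, but anyone dividing phosphorylated AKT by that band gets an inflated answer. Any ratio can change because its supposed constant has changed.

**Exercise**

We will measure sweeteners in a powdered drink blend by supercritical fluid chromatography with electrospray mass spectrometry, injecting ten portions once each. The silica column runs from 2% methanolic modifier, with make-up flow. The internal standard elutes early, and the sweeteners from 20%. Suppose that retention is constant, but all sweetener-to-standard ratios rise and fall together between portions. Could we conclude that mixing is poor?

**Solution**

These ratios share a divisor, which, like total AKT, might be what moves. It alone elutes in nearly pure CO2, where metabolite assays can give erratic areas despite make-up flow and constant retention, probably from a pulsing spray. Random fluctuation, unlike AKT's decline, would make uniform powder look patchy. For this column and material, that possibility needs testing.

Inject one extract six times from 2%, and six times from about 16%, a few points below the first sweetener. If the low start is responsible, the standard's raw area should scatter at 2% and steady at 16%. Keep the higher start if so, provided that peaks stay resolved and clear the solvent front. If the standard remains troublesome, choose one eluting among the sweeteners. Then remeasure the portions before judging the mixing.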